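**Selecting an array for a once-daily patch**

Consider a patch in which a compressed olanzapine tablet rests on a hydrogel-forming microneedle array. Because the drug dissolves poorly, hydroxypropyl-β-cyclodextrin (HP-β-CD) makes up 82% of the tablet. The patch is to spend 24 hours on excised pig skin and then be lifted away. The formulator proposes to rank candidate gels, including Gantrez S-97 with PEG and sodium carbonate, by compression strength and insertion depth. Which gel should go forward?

A hydrogel must be selected together with its reservoir. Under tablets containing roughly 80% or more HP-β-CD, this Gantrez gel leaves its tips in the skin after 24 hours. The same needles pass both dry tests and remain whole beneath glucose tablets, so neither the proposed ranking nor a sugar placebo reveals the fault. Its mechanism has not been established.

The appropriate material is citric-acid-crosslinked PVA/PVP, which stays intact under either tablet. Prepare an aqueous blend containing, by weight, 15% PVA (85–124 kDa, 87–89% hydrolyzed), 10% PVP (58 kDa) and 1.5% citric acid. Cast it, dry it, and cure it for three hours at 130 °C. Although it swells only about a fifth as much in buffer, it delivers at least as much olanzapine.

Any unproven combination needs a wear test. Keep about five arrays under the intended tablet and five under glucose in excised skin over 37 °C buffer for the entire wear period. Remove them identically and count missing tips and embedded fragments under magnification. Accept a combination only when the reservoir dissolves and every needle returns whole.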